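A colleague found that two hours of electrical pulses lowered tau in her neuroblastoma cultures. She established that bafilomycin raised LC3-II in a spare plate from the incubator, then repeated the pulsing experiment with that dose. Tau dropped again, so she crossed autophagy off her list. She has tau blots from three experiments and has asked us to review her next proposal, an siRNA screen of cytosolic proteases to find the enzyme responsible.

The screen should wait, because autophagy has not been excluded. Her spare plate never received current, and stimulation can remove most of the LC3-II that bafilomycin builds up. Tau may have fallen in cells that were no longer blocked.

She should treat her tau cultures with vehicle or bafilomycin, each with sham or real pulses. The drug stays on for six hours, with pulses in the final two. All dishes must be lysed as the current stops, since a rest could let LC3-II rebuild and conceal the problem.

After normalizing LC3-II to a loading control, she should confirm that the drug raises it in sham dishes and compare the two drug groups. She should then divide the drug-minus-vehicle difference with pulses by the same difference with sham. A value well below one, allowing for replicate scatter, leaves the block unverified and autophagy still a candidate.

Evidence for this interference is limited, and her cells may escape it. If the block holds and tau still drops, she has grounds to look at other proteases.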